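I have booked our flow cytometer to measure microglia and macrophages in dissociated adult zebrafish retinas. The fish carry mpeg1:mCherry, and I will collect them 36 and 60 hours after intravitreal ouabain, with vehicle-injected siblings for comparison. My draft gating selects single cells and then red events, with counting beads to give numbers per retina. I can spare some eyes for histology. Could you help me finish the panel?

In the first days after a destructive retinal lesion, many apparent macrophages show no mpeg1:mCherry, even though virtually all control leukocytes do. A red gate would therefore undercount your ouabain samples in particular.

1. Fix and permeabilise the cells, then stain with titrated anti-zebrafish L-plastin, a far-red secondary and a DNA dye. Include secondary-only and non-transgenic controls.
2. Gate intact, nucleated singlets and count all L-plastin-positive events against your beads, with no mCherry requirement.
3. Within that gate, report 1 − (double-positive events / L-plastin-positive events) at each time. Do not interpret the negative cells as recruits, since activated residents might also lose signal.
4. Section spare eyes at both times for Mpx and H&E. If neutrophils are scarce and vacuolated, debris-filled cells predominate, your total approximates microglia plus macrophages. Otherwise, call it total leukocytes.

The evidence for this comes from sections, and dissociation can lose cells selectively. Check your reporter-negative fraction against L-plastin-stained sections before relying on the cytometer.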